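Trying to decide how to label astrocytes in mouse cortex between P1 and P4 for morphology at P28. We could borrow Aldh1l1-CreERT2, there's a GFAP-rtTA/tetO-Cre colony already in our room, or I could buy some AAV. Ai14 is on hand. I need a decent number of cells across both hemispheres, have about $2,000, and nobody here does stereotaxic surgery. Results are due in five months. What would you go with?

I'd buy AAV and inject it freehand into both lateral ventricles at P1. This needs no stereotaxic frame, and wild-type pups from timed-pregnant females spare you the breeding. Use ready-made AAV8 or AAV9 expressing a fluorescent protein from GfaABC1D, ideally membrane-targeted, such as Lck-GFP, to reveal fine processes. Avoid AAV-Cre with Ai14 here, because trace Cre expression also labels neurons permanently. A stock aliquot usually costs several hundred dollars, leaving money for animals.

Anesthetize pups by hypothermia, protecting their skin from the ice. Using a Hamilton syringe with a 32 to 33 gauge needle, inject two fifths of the way from lambda to each eye, about 2 to 3 mm deep. Give 1 to 2 µL per side slowly, with 0.05% Fast Green, and rewarm fully before returning them to the dam. Start any protocol amendment now, and practice with dye on euthanized pups until the ventricles fill reliably.

Overlapping cells are the main obstacle to morphology, so try roughly 10^8, 10^9 and 10^10 genome copies per ventricle in the first litter. Check a few pups at P14, then inject the main cohort at the best dose. That should finish within about three months of approval. At P28, perfuse, cut 100 µm vibratome sections and confirm identity with Sox9. Sample matched regions and layers, since spread is uneven, and treat the mouse as your replicate.

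Aldh1l1-CreERT2 with Ai14 is the better choice if labeling must be confined to P1 to P4, or if breeders are available immediately and injection approval is slow. One cross gives bilateral labeling. Pilot a single tamoxifen dose of about 5 to 25 µg per pup at P2, adjusting for isolated cells, and expect some sibling clusters because astrocytes are still dividing.

I'd skip GFAP-rtTA/tetO-Cre despite its convenience, because density and timing are harder to control through milk, and neonatal GFAP drivers also label progenitors.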